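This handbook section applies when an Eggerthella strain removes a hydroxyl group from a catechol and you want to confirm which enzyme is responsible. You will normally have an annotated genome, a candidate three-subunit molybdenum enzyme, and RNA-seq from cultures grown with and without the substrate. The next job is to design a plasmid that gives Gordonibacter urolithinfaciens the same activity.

1. Clone the subunits, their regulators, and every neighboring gene that the substrate induces, whatever its annotation. This choice matters most, because essential genes can look irrelevant. The dopamine enzyme needs five accessory genes, including a helicase-domain gene and a hypothetical gene, yet can do without its predicted membrane anchor.

2. If several dehydroxylases lie in tandem, look for shared accessory genes at one end and include them. They may be expressed constantly and so escape your induction list.

3. Use the enzyme's own accessory set. Neither the host's genes nor another cluster's can be counted on to substitute.

4. Build the natively regulated version first, so that any promoter replacement has a benchmark.

5. Measure product by LC–MS/MS beside an empty-vector control. Incomplete clusters often make inactive protein, so a band is insufficient.

6. Trim only a working construct, one gene at a time, and retest combined deletions. Gene-by-gene knowledge comes from one locus in one host, so your cluster's requirements need their own check.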